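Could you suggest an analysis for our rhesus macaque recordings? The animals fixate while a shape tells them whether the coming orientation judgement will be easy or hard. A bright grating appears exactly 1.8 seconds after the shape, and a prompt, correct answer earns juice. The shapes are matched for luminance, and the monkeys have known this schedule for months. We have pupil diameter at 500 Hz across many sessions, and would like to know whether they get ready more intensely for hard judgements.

Most people would first average diameter late in the delay and subtract a pre-cue baseline. That may miss your effect. An animal that knows the schedule can mobilise at the last moment, leaving its sluggish pupil little time to grow. I would measure how fast the pupil is widening.

Pool the cleaned easy and hard trials, align them to the grating, and find where the final climb begins. Lock that starting point before separating the conditions. Around −700 ms is a reasonable first guess. Stop by +200 ms, instead of the usual +300 ms, because your bright grating can provoke constriction.

Within that span, regress diameter p on time t in seconds for each session's condition averages: slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Compare hard with easy within each monkey. Steeper positive slopes suggest more preparation, particularly if they accompany quicker answers at a given difficulty.

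These timings rest on limited human evidence, so check when your animals' light reflex starts and finish earlier if necessary. Make sure the climb is roughly straight and the difference keeps its sign in nearby windows. Report mean diameter as well.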